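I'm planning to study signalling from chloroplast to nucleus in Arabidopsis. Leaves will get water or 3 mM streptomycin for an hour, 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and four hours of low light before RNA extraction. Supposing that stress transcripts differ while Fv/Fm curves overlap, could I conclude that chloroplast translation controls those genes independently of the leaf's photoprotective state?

You would be assigning a whole drug response to one route, after checking just one alternative. Inhibitors often disturb processes linked to their targets, and a comparison with untreated samples lumps the effects together. In honey testing, catalase is supposed to remove only peroxide activity, but it also weakens another antibacterial ingredient, methylglyoxal, so peroxide can get too much credit.

Your unchecked alternative is the xanthophyll cycle. Whether it influences these transcripts is open, but you would be excluding a difference that is probably there.

Streptomycin slows zeaxanthin epoxidation under these conditions despite matching Fv/Fm, and despite the epoxidase being made outside the chloroplast. It seems to act indirectly, perhaps through blocked photosystem II repair. The evidence is limited, but expect de-epoxidation to finish roughly ten percentage points higher. Split each frozen sample between RNA extraction and HPLC, and include samples from before and immediately after exposure. If the pigments diverge, report a streptomycin response with zeaxanthin retention as an unresolved contributor.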